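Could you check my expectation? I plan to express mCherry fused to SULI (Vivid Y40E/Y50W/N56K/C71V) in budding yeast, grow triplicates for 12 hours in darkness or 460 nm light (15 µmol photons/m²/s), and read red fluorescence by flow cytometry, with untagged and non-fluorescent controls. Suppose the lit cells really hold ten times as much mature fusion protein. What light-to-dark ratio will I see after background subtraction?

The obvious expectation is about tenfold. Red fluorescence is proportional to the amount of mature mCherry, and subtracting the non-fluorescent control removes the autofluorescence that would otherwise compress the ratio. Since you've specified mature protein, maturation lag is already accounted for.

What could undo that is the blue light making each molecule in the lit cells less fluorescent, most plausibly by bleaching it over the 12 hours. Let me put a size on that. Your 15 µmol photons/m²/s at 460 nm is about 0.4 mW/cm², which is gentle, and mCherry absorbs there at only a small fraction of its peak near 587 nm. I estimate roughly one excitation per molecule every minute or so, or something like a thousand over the whole experiment. A fluorescent protein typically survives tens of thousands of excitations or more, so the loss should be a few percent at most. Growing yeast also keep making fresh protein, so most molecules will have seen only the last few hours of light. Your untagged mCherry, compared between light and darkness, would reveal any appreciable loss.

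Could the tag's own flavin add signal? It absorbs blue and emits green, so it contributes essentially nothing with the usual yellow-green excitation and red detection.

Your expectation holds, then. After background subtraction, you should see a light-to-dark ratio of about 10, give or take the ordinary scatter among triplicates.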